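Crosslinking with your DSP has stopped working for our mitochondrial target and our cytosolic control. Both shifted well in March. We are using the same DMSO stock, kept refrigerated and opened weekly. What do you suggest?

Your DSP stock has most likely hydrolyzed, since both proteins stopped shifting. DMSO absorbs water whenever it is opened, especially when cold.

1. Replace the stock. Warm the powder to room temperature before opening, and dissolve it at 25 mM in fresh anhydrous DMSO just before use.
2. Compare old and fresh stocks on your cytosolic control, using 1 mM in PBS for 30 minutes at room temperature. Wash off medium first, and quench with 20 to 50 mM Tris.
3. If both fail, check for Tris or glycine during crosslinking, and for DTT or mercaptoethanol in your buffers, as these reductants cleave DSP. If neither is present, replace the powder.

For future runs, store the powder cold and desiccated in small portions, and discard leftover solution.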